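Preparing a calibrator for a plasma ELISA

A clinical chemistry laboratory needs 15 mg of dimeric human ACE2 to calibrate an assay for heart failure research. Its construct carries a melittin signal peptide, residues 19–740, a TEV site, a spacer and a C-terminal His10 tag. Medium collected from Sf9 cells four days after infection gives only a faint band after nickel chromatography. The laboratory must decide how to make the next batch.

Reading the faint band as low expression would probably blame the wrong step. This ectodomain is secreted normally, but it is a zinc carboxypeptidase and can trim off its own C-terminal tag during culture. Much of it then passes through the resin.

Check by blotting the medium with anti-ACE2 and anti-His antibodies. Strong ACE2 staining with weak His staining indicates tag loss, whereas weakness in both suggests poor expression.

A calibrator needs no catalytic activity, so the decisive step is to introduce T371W. Tryptophan obstructs the substrate pocket, preserving the tag while leaving the dimer intact. Expect about 10 mg/L, compared with 1 mg/L or less when EDTA protects the wild type. Grow the mutant without EDTA.

Infect Sf9 cells at 2 million/mL with about 20 mL of P2 baculovirus per liter and harvest at 96 hours. Load filtered medium onto nickel resin, wash with 50 mM HEPES pH 7.5, 150 mM NaCl and 20 mM imidazole, and elute with 300 mM imidazole. Finally, confirm that the ELISA antibodies recognize mutant and wild type equally.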